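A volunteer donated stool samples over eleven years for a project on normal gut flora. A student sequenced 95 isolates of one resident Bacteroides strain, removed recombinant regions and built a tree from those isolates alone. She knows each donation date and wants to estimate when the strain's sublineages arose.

**Question 1. She could root the tree where divergence correlates best with date and then apply node.dating. Would a high R² justify this?**

No. Relatives inherit the same substitutions, so the points are not independent and a wrong root can give an excellent line. The resulting durations then disagree with the branch counts. This route can fail model checks in roughly one to two cases out of five, even when the clock is strict.

**Question 2. What should she run, and would a known substitution rate be an adequate substitute?**

She should fit root and dates simultaneously, for instance with `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` on lengths in substitutions. Root searches in treedater or LSD also work. Failures then become uncommon. Supplying only the rate leaves the rooting problem in place.

**Question 3. How far can she trust the outcome?**

Those expectations come from simulated populations of constant size, which a gut may not resemble. She should run posterior predictive checks and test residuals on posterior trees. These can expose a poor fit but cannot certify her dates.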